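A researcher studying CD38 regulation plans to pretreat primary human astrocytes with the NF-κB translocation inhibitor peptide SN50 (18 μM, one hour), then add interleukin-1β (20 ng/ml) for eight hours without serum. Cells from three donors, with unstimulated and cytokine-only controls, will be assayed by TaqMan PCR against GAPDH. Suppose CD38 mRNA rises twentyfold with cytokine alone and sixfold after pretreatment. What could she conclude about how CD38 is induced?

SN50 carries the NF-κB p50 nuclear localisation sequence into cells, where it competes for nuclear import. Could peptide loading alone blunt induction? That would require considerable cell disturbance, but 18 μM is a standard, generally tolerated dose, and normalising to GAPDH corrects for cell loss. It is an unlikely explanation for a roughly 70% reduction, and an inactive mutant peptide could confirm this.

If the donors agree, she could conclude that interleukin-1β raises CD38 mRNA largely through an SN50-sensitive pathway, supporting a major role for NF-κB. The remaining sixfold rise could reflect incomplete inhibition or other pathways, and the experiment does not establish direct binding to the CD38 promoter.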